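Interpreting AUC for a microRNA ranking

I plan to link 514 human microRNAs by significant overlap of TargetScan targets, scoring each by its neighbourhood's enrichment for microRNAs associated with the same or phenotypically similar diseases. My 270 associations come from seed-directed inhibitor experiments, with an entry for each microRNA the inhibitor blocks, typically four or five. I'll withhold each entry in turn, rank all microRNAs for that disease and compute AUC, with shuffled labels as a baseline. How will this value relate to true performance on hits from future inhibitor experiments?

TargetScan predicts targets mainly from the seed, so members of a seed family have identical or nearly identical target lists and will be tightly linked in your network. A seed-directed inhibitor blocks those same relatives together. Your 270 entries therefore represent only about 60 experimental findings, each recorded four or five times.

When you withhold one entry, three or four relatives remain labelled with the same disease from the same experiment. They sit in the withheld microRNA's immediate neighbourhood and push it towards the top of the ranking. This would happen even if the network had no ability to predict a new family's involvement. Shuffling individual labels will not expose the problem, because it breaks up the family blocks and simply gives an AUC near 0.5.

A new hit from a future inhibitor experiment will usually be a whole family with no existing label for that disease, so it gets no such help. Your AUC will therefore overestimate future performance, probably substantially, and could approach 1 even if true performance is modest.

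Withhold all entries from an inhibitor experiment together, along with any other entries for that seed family and disease, and recompute the scores. Rank families as single candidates, and shuffle and bootstrap by family too. To assess wholly unstudied families, also remove their labels for similar diseases. The grouped AUC is the one to report as your estimate of predictive performance.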